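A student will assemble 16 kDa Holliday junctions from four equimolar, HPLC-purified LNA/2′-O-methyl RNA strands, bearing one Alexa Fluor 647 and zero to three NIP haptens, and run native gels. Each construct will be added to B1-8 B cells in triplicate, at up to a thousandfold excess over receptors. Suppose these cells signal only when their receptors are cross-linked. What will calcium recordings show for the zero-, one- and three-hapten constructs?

Let's follow a junction from annealing to the cell surface. Its four strands pair into very stable arms, and the modified backbone resists nucleases. Dilution, waiting on the bench and a few minutes in warm medium should leave it intact, carrying the number of haptens we gave it.

Could a one-hapten junction pick up a partner along the way? We should take that seriously, because at a thousandfold excess, even 0.1% of multimers is comparable in number to the receptors. But numbers alone don't give binding: those multimers would be very dilute and competing with abundant monomer. The junctions are also strongly negatively charged, with just one dye and one small hapten, so they have little reason to clump. Purified, equimolar strands limit misassembly, and the native gel should reveal substantial larger species. Traces aren't excluded, but they are unlikely to produce a response resembling that of the trivalent construct.

Now our junction reaches a B cell. With no hapten, it drifts past. With one, it binds a single receptor arm, releases and rebinds, but cannot bridge two receptors. With three, it can catch a neighbouring receptor while still tethered. Could excess antigen prevent that by filling every site? At roughly a million cells per millilitre and 100,000 receptors each, our top dose is around 0.2 µM. That might flatten the dose response, but tethered haptens have a large local concentration advantage, so bridging should persist.

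Given that these cells require cross-linking, we expect baseline calcium with both the zero- and one-hapten constructs, even though the latter binds and labels the cells. The three-hapten construct should produce a dose-dependent rise within seconds to a minute or so, followed by a decline over several minutes. If a small one-hapten response appeared only at the top dose, we would retest the isolated monomer band before interpreting it.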